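The ribosomal protein RPS10 normally travels with the small subunit in a sucrose gradient. Add EDTA to split the ribosomes, and it stays near the top of the tube. Removing magnesium has loosened the RNA and released it, so a true component appears unattached.

In rice leaves, fixing and clearing the tissue can dim one fluorescent protein while sparing another of similar colour. Poor fixative penetration may be responsible, and positive cells get missed. These cases share a pattern, in which sample handling selectively removes evidence.

**Exercise**

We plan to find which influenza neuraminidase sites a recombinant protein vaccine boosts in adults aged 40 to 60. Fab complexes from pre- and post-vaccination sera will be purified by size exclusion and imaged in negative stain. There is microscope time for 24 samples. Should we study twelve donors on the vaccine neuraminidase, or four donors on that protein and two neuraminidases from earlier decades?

**Solution**

Both designs put a handling step before the count, so both will favour whatever tolerates it best. Size exclusion takes the place of EDTA or clearing. The component at risk is an antibody primed by an earlier infection and recalled by the vaccine. Its Fab may bind the vaccine protein too briefly to survive purification. Adding donors would repeat that bias, and a boosted site could be written off as ignored.

Choose the second design. Unlike the parallels, it changes what the fragile component binds to. With hemagglutinin, a recalled Fab can be invisible on the vaccine strain yet visible on an older one, probably because it holds on longer. The evidence is limited, and its extension to neuraminidase needs testing.

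Pick strains that these donors probably encountered. Prepare each antigen separately with each bleed, keeping delays before staining equal. Look for gains over baseline within each antigen, and retain for later donors any older antigen that adds sites.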